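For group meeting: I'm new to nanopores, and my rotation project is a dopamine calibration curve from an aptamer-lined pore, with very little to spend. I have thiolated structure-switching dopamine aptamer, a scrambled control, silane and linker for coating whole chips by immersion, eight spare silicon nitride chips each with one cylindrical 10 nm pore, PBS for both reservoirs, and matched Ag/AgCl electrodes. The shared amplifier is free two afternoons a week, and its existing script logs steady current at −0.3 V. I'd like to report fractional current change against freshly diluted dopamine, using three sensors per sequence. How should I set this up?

We want a current change that reflects aptamers folding inside the pore. PBS screens charge within about a nanometre, but the DNA occupies much of a 10 nm opening, so a measurable change is plausible, although we can't be sure of its sign. Steady current at one voltage should therefore do. Electrode drift or deposits of oxidized dopamine could also move the current, but fresh dilutions limit the deposits, and both should appear with the scrambled sequence.

Could we get a convincing, sequence-specific curve that still misreports concentration? Immersion coats the whole chip, so almost all our aptamer sits outside the pore. If we guess at 0.1 cm² of wetted surface and 10¹² to 10¹³ strands per cm², we have roughly 0.2 to 2 pmol of binding sites. A 100 µL reservoir at 1 nM holds only 0.1 pmol of dopamine. With tight binding, the chip could soak up much of each low dose, and the curve would rise where the surface fills up. All three sensors might agree, and the scrambled chips would stay flat. Our density and affinity are uncertain, but we can separate the explanations cheaply: once the pore has equilibrated at the stated concentration, a fresh portion of the same solution should change nothing.

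So we'll coat three chips per sequence, keep two spare, and alternate sequences across afternoons using the existing script. After a stable PBS baseline, we'll step from 1 nM to 10 µM. At each concentration, we'll replace both reservoirs completely, using the largest volume they hold, and repeat until another replacement shifts the settled current no more than a PBS exchange does. That final current, expressed as a fractional change from the chip's own baseline, goes on the curve beside the scrambled results.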